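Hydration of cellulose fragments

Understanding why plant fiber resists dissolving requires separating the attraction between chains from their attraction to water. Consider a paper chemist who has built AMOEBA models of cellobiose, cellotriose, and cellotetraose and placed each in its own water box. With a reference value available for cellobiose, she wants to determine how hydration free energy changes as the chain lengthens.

An error repeated at every hydroxyl becomes an error in the slope. Scaling hydroxyl oxygen quadrupoles to 0.7, as is customary for small alcohols, weakens hydrogen bonding and removes roughly 3 kcal/mol of favorable hydration per added glucose residue. The chemist should therefore use full gas-phase quadrupoles, checking her files against the originals and dividing any reduced components by the factor applied. Sugar reference energies are uncertain, so she should also check dilute diffusion. This choice is appropriate below about 0.5 mol/kg; in concentrated solutions, expect it to make diffusion less realistic.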